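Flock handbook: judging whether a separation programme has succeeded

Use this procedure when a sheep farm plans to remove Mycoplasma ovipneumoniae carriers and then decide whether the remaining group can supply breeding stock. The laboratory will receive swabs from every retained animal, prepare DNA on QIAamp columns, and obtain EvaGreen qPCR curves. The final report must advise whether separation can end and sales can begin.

The usual approach is to test one undiluted nasal extract per sheep and declare success when all are negative. However, these extracts can inhibit the reaction, and an affected assay misses most carriers. A failed programme can therefore look successful. This is known for one SsoFast EvaGreen assay, and other assays need checking.

1. Collect nasopharyngeal samples by passing a long cotton swab through one nostril, about 5 cm past nasal depth. This site yields more positives and is generally less inhibitory.

2. Test all extracts undiluted and at 1:10 in PCR-grade water, with 2 µl per 20 µl reaction. Count amplification with the correct melt peak in either well. Dilution can double detections or better, but may lose a low-copy target.

3. Cross-check every negative nasopharyngeal extract by conventional 16S or nested rpoB PCR. The first two steps can still miss about a quarter of infections, and a remaining carrier can reinfect the group. Nasal extract is a poor substitute, because it can miss infections here too.

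4. Sequence the products. A related mycoplasma can give false 16S positives and cause needless removals.

5. Before dropping the diluted well, run about ten extracts, including dirty negatives, at both strengths with a no-template control. Spike extra wells of the negatives and clean buffer with about 100 copies. Use undiluted DNA alone only if positives shift about 3.3 cycles, spiked negatives match buffer and dilution rescues nothing. Together these show that the extra well is unnecessary.

6. If dilution restores a lost or delayed spike, retain both wells and quantify the diluted one. If it does not, dilute further, re-extract or change assay, since those negatives are uninterpretable. You need not identify the inhibitor to act.

Base the report on the combined results. Continue separation and withhold sales while any retained animal is positive or awaiting its cross-check.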